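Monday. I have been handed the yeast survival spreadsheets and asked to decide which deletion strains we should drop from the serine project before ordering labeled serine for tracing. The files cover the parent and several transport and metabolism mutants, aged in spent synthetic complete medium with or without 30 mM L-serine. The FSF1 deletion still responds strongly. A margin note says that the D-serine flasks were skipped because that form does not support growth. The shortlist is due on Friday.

Normally I would drop any mutant that still responds, but that assumes the whole benefit runs through one route. Even D-serine, which cannot replace the nutrient and leaves pH alone at 10 mM, can give a smaller extension at 10–30 mM, with none at 5 mM. Our high dose could therefore hide a requirement for FSF1.

Those thresholds may not transfer to our strain. I will run both isomers at 5, 10 and 30 mM against each strain's untreated baseline, then shortlist mutants that lose the benefit where only L-serine helps the parent. FSF1 stays for now.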